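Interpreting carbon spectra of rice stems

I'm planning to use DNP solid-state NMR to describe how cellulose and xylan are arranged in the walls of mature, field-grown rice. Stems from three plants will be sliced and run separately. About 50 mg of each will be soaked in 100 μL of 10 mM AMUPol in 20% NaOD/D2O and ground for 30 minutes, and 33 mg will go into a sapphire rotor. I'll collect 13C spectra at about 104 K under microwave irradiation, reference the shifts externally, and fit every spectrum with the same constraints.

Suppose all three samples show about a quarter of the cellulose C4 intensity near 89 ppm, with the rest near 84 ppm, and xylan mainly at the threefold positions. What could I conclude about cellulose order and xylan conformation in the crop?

I would normally assign 89 ppm to ordered interior cellulose and 84 ppm to surface or disordered chains, but first I need to consider what the soak does. Twenty percent NaOD is roughly 6 M, so 100 μL supplies about 0.6 mmol of base, against roughly 0.2 mmol of sugar residues.

Could the stems neutralize it? Acetyl and other esters might consume 0.03 mmol, and rice silica perhaps another 0.1 to 0.2 mmol. That leaves around 4 M, above the roughly 3 M at which cellulose I swells and converts to alkali cellulose. This takes minutes in finely divided material, so 30 minutes of grinding is ample. Disrupting the native packing should shift C4 intensity away from 89 ppm towards the mid-80s.

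Xylan is at least as vulnerable. The alkali quickly strips its acetyl groups, cleaves ferulate esters and releases it from cellulose. Since binding to cellulose is what holds it in the flat twofold form, it relaxes towards threefold. The released xylan goes into the rotor with the paste, and cooling to 104 K preserves this altered state. All three samples would agree because all received the same treatment.

I could therefore conclude only that the alkali-treated walls contain little native-type ordered cellulose and mostly threefold xylan. The crop might share some of those features, but these spectra couldn't separate them from the damage. I would prepare fresh stems with AMUPol in neutral D2O/H2O or 13C-depleted d8-glycerol/D2O/H2O, and check the cellulose C4 region and acetyl signals against an ordinary cross-polarization spectrum of untreated stem.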